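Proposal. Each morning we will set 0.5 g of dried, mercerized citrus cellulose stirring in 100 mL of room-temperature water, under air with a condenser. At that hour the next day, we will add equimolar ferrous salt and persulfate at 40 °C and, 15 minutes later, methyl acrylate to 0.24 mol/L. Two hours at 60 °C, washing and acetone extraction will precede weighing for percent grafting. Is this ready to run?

Review. Some will ask for a nitrogen purge, but in your condenser-fitted flask it would add nothing.

I paused over the use of a dried solid whose interior has to react. If such material is still closed when reagents arrive, they miss most of it, and its reactivity is underrated. This cellulose grafts by only a few percent when used immediately, probably because drying shuts its pores.

That failure requires the fiber to be unswollen at initiation. On your timetable it will already have spent 24 hours stirring in water, which is the treatment that allows grafting above 80%. The equimolar iron is also suitable. Run the plan as written in a fume hood, with no further pretreatment, and weigh the dried product after the usual 72-hour extraction.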